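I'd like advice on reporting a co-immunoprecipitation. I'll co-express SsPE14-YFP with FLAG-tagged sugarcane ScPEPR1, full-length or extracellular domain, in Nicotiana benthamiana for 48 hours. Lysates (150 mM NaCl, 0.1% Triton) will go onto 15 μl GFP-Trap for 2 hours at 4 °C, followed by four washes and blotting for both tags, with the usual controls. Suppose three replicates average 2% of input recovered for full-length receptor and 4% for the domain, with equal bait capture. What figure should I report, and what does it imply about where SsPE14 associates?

I start from what the FLAG band measures, which is receptor remaining on the beads after four washes, whatever holds it there. Could that be YFP or the resin? Overexpressed receptors can be sticky, but if SsPE14 contributed nothing, I would see similar recovery with YFP alone. I take your usual controls to include that comparison for both constructs. Background would have to approach 2% to 4% of input to explain the result, which is unlikely after these washes and would be obvious in those lanes. With clean controls, I can dismiss it.

Next I ask whether twice the recovery means tighter binding. Equal bait capture removes one variable, and normalising to input accounts for differences in expression. However, full-length receptor needs detergent to leave the membrane, and 0.1% Triton may leave it less accessible than the soluble domain. That could easily produce a twofold difference, so I would not infer affinity. It would not undo the finding that the domain is recovered without the rest of the receptor.

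I would report 2% of input for full-length ScPEPR1 and 4% for the extracellular domain, each with its replicate spread and control value, corrected for the fractions loaded. The ratio can be described as about twofold greater recovery. The result implies that SsPE14 associates with ScPEPR1 through its extracellular domain, which is sufficient without the transmembrane and kinase regions. I would write "associates with", since co-immunoprecipitation does not establish direct contact or the cellular compartment where they meet.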